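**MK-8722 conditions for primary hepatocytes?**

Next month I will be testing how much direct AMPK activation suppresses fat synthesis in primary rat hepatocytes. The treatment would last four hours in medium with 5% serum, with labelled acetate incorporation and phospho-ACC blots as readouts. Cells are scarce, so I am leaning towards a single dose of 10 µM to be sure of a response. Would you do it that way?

I would give up one plate to choose the dose, and make about 1 µM the first candidate.

In C2C12 muscle cells without serum, just an hour at 10 µM reduces respiration and mitochondrial ATP production, while 1 µM does not. No obvious cell loss accompanies this. The threshold has not been established for hepatocytes, serum or four-hour treatments, so keep your dose low as well. Fat synthesis consumes ATP, and you could end up crediting direct AMPK activation with a decline caused by impaired mitochondria.

1. Prepare vehicle and 0.1, 0.3, 1, 2.5 and 10 µM MK-8722, with the same final DMSO in every well. Include phenformin as a control for energy stress.
2. Treat for four hours in your 5% serum medium. You need to know whether a low dose signals strongly under the conditions of the real experiment.
3. Lyse quickly with phosphatase inhibitors. Blot for phospho-ACC and AMPK phospho-Thr172, and normalise each to its total protein using unsaturated exposures.
4. Plot both signals against dose. If phospho-ACC flattens out before phospho-Thr172 starts upward, select the first dose on the flat part.
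5. If the curves rise together, measure oxygen consumption or AMP/ATP at the dose needed for a strong ACC signal. Thr172 alone cannot prove stress, since activators of this class can also shield that site from phosphatases.
6. If respiration falls or AMP/ATP rises, reduce the dose or test another activator. MSG011 is one candidate, as an hour at up to 40 µM leaves energy charge unchanged in HEK293T cells, though it would need its own titration in yours. If you find no stress, keep the dose as a working choice, because active AMPK may conceal a mild ATP deficit.

Commit the remaining hepatocytes to acetate labelling at the lowest dose that gives a strong ACC response without those signs of stress.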